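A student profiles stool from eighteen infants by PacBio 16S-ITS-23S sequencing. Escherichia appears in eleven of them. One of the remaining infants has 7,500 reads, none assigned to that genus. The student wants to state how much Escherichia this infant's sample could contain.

**Does 3/7,500 justify a ceiling of 0.04%?**

No. The bound is approximately 3/(N × r), for N reads and relative recovery r. Recovery can be nearly zero, hiding a genus that exceeds a tenth of the community.

**Do the eleven positive infants help?**

They cannot validate this negative, because this infant's strains may be recovered differently.

**What should she do?**

Dropout is inconsistent across laboratories, so she should check the same DNA by short-read 16S, with known positives and blanks. Meanwhile, she should report "not detected, abundance unknown", without a percentage.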